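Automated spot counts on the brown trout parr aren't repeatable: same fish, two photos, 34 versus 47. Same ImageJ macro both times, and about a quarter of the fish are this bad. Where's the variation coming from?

Most likely it's the thresholding step. Small changes in lighting or exposure push faint spots above or below the cutoff, and make neighbouring ones merge or split. To check, take five bad pairs, overlay the detected outlines on the originals, and see where the extra spots fall.

If faint spots come and go, or disappear into the parr marks, flatten the background before thresholding. Use Subtract Background with the light background option and a radius a few times that of the largest spot, or try Auto Local Threshold. Parr also darken and pale with stress and background, so keep the bucket colour and time under anaesthetic consistent.

If the differences sit around bright patches, glare from wet skin is hiding or fragmenting spots. Photograph the fish submerged in a shallow tray, or use crossed polarisers on the light and lens, with manual exposure and white balance. Spots lost in blown highlights can't be recovered.

If the extras are tiny specks or single spots cut in two, look at scale and focus. A size limit in pixels changes meaning with camera distance, so calibrate each image and set the Analyze Particles minimum in square millimetres. A Gaussian blur of one or two pixels helps, and try turning Watershed off if you use it.

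If they lie along the back or belly, the fish has rolled or the counted region has shifted. Use the same flank and define the region from landmarks such as the gill cover, lateral line and adipose fin.

Tune the macro against hand counts on about 20 pairs, then test it on fresh ones. If it still disagrees, count manually with the Multi-point tool. If the aim is to recognise individuals, matching spot positions with something like I3S tolerates missed spots much better than a count does.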